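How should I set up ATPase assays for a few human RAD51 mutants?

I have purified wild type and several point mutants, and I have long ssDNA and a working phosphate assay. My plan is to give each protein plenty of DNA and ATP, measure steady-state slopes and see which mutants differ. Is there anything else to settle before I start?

Settle the DNA-to-protein ratio first. Wild-type RAD51 slows down once ssDNA exceeds an optimum, and mutants need not slow in proportion. With "plenty" of DNA, a nearly twofold defect can disappear.

1. Calculate your starting DNA concentration in nucleotides as three times the protein concentration. For 2 μM RAD51, that is 6 μM.

2. Run every protein at 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per protomer, with protein fixed and ATP at about 1 mM. This step matters most. Flat rates at high ratios alone do not show that you have reached the maximum.

3. Look at where each curve peaks and how high it gets. If a mutant peaks lower at the same ratio and more DNA cannot rescue it, weak binding is an unlikely explanation. If it needs more DNA to peak, suspect binding or assembly. Then recheck protein concentrations, measure binding independently and show the full curves.

4. Examine the points with little or no DNA. A mutant can have raised basal activity and a reduced maximum, so give absolute rates as well as fold stimulation.

5. At the shared DNA optimum, vary ATP from about 5 μM to 1 mM in triplicate. Fit v = kcat[E][ATP]/(Km + [ATP]), with [E] as the protomer concentration. Saturating ATP alone can hide a severalfold change in Km.

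Only call a mutant normal if your wild-type control was near its own peak. If you disagree with a published result, check its DNA ratio first.

The evidence for masking is narrow, and the reason for the decline is unknown. This advice rests on circular ssDNA at 37 °C, pH 7.5, 1 mM magnesium and about 75 mM monovalent salt. Other buffers or oligonucleotides may give a plateau, which your titration will reveal. Finally, assay strand exchange separately, since a slow ATPase can still perform it well.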